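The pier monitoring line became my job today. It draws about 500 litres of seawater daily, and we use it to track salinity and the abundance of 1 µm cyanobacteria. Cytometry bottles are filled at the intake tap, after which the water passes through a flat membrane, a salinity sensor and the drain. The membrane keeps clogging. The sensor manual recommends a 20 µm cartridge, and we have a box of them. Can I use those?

Yes, those will do. A fibrous cartridge would worry me if I were collecting cells downstream, because it can retain many that are much smaller than its rating. Our bottles are filled before the water reaches the filter, so the cells we count never touch it. Only the salinity reading comes afterwards, and dissolved salts pass freely. I have no need for a coarser grade or a cell recovery test. I will install the 20 µm cartridge, flush it, check the flow and seals, and resume sampling.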